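How much does a band's position tell you? In macrophage-like cells infected with mycobacteria, the death protein gasdermin D can yield two fragments so close in size that a short gel blends them. Just one matches the pore-forming fragment, so the blend exaggerates activation.

In yeast cultures, a secreted protein can lose a large piece yet run high, because added sugars retard it. You think it intact until you sequence its start. Neither position belongs exclusively to the molecule you had in mind.

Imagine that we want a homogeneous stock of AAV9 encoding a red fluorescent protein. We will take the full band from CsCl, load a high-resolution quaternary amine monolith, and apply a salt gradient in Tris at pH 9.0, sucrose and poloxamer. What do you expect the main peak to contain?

We are again naming something by its position. Our second fragment, so to speak, is a full capsid with VP1's N-terminus exposed, a form that AAV9 does have. I suspect the peak will contain both kinds, and we would overrate its homogeneity.

Why? The buffer lacks magnesium. Without it, AAV8's exposed capsids largely merge into the main peak, while 10 mM MgCl₂ resolves them behind it. For AAV9 on this monolith, 2 mM works, so start there, and compare 5 and 10 mM if resolution is poor. Keep the late peak out, and test its transduction at matched genome doses, because the evidence for lower potency is slight and confined to AAV8.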